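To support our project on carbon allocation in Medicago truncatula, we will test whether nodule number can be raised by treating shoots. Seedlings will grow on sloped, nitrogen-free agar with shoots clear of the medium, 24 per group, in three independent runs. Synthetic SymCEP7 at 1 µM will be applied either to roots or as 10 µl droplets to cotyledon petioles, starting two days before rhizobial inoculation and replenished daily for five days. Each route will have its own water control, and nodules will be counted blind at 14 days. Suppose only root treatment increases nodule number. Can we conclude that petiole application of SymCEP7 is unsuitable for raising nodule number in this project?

A positive root result would show that the peptide is active and that the assay can detect extra nodules. Separate water controls, blind counting and three runs of 24 seedlings make handling effects or a missed large response unlikely. Keeping shoots clear of the agar also separates the routes. Rejecting petiole application, however, requires that 1 µM be a fair test of what that route can do.

CEP peptides normally travel from root to shoot in the xylem and promote nodulation through the receptor CRA2 in the shoot vasculature. Petiole droplets therefore land close to the site of perception. Poor penetration of the cuticle could still prevent a response, although each droplet supplies 10 pmol. If just 1% entered roughly 10 µl of tissue water, the internal concentration would be about 10 nM, a plausible active level for a peptide hormone, and the dose is renewed daily.

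The mismatch could thus run the other way. Peptide applied to roots undergoes restricted uptake, degradation and dilution before reaching the shoot, so 1 µM at the root might deliver an effective trace, while the same concentration at the petiole delivers a large excess. Hormone responses can peak and then decline through receptor desensitization or negative feedback. In that case, root treatment would succeed and petiole treatment would fail in every run, even though a thousandfold more dilute droplet would work. Whether SymCEP7 behaves this way is conjecture here, but replication at one concentration cannot exclude it, and the location of the receptor gives good reason to expect some shoot dose to be effective.

The result would show only that this petiole regimen failed at 1 µM, and abandoning the route would carry a real risk of discarding a usable method. The petiole arm should include a dilution series from about 0.1 nM to 1 µM, with root treatment retained as the positive control, before its suitability is judged.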